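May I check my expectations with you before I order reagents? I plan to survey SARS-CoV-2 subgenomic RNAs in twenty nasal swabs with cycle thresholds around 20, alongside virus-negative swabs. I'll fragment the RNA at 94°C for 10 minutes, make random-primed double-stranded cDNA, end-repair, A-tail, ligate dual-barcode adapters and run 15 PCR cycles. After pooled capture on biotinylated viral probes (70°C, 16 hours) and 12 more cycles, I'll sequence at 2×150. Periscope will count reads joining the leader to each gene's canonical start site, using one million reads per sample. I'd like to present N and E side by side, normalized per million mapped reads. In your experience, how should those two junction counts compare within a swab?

I'd start with how these RNAs are made. The polymerase copies from the 3′ end of the genome and switches to the leader at a transcription-regulatory sequence. N's site is reached early and used efficiently, so its message is usually the most abundant. E's site is used much less, making it one of the scarcer canonical messages.

Could the library preparation manufacture enough junctions to blur that? Reverse transcription, ligation and 27 total PCR cycles will create some chimeras. To be counted, though, a chimera has to join the leader to a narrow window at a gene's start site. Random joins are scattered over a 30,000-base genome, so very few will land there, and A-tailing discourages inserts from ligating to one another. Template switching at the shared regulatory sequence could add an occasional convincing read, but both genes carry that motif, and a trickle of such reads would not erase a large difference. Chimeras would matter for claims about rare, noncanonical junctions, but they won't change this comparison.

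Both junctions are also counted from short fragments in the same library, so transcript length needs no correction, and dividing by the same mapped-read total leaves their ratio unchanged. At a cycle threshold around 20, capture should make most of your million reads viral. As a rough estimate, I'd expect hundreds to a few thousand N junction reads per million mapped, against tens to perhaps a couple of hundred for E. The negative swabs should give essentially none. E's smaller counts will make the exact ratio noisier, so plot paired values for each swab on a log axis.

Go ahead and order the reagents. N should clearly exceed E in essentially every swab, by roughly an order of magnitude and sometimes considerably more.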